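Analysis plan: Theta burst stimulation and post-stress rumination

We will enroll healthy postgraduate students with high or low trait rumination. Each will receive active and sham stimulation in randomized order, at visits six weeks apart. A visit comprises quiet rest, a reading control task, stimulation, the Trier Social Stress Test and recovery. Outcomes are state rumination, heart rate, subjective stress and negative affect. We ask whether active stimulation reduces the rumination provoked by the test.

A quick comparison of resting and final scores could mistake an earlier decline for relief, or a visit effect for a treatment benefit. At a second exposure, only a few percent may reliably exceed their resting score, while about a third of high ruminators may fall reliably below it. We will therefore proceed as follows.

1. Rumination will be rated after matched rests before and after stress, and also immediately before the test. The added rating captures any decline during reading and stimulation. The resting baseline stays because it shares the final rating's conditions.

2. Induction will be assessed against both baselines within every visit and trait group. Heart rate, stress and affect will not count as confirmation, since they can rise at both visits regardless.

3. Individual reliable change will equal (post − pre) / (SD × √(2 × (1 − r))), with SD the baseline standard deviation and r the scale's reliability. Both visits will share the denominator. We will tabulate increases above 1.96, decreases below −1.96 and unchanged cases, expecting 2.5% per tail from error.

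4. The primary treatment test will compare randomized groups at visit one and will be powered accordingly. Simulations for the secondary crossover analysis will allow zero to 12% reliable increases over rest at visit two, including zero and negative mean changes.

5. Baselines will be compared across visits. Higher returning scores would suggest that anticipation contributes to decreases.

6. We will plot raw scores by visit and model treatment order. An active-minus-sham difference that changes sign with order will suggest a visit effect.

7. If visit two shows near-chance increases and no mean rise against both baselines, we will report it as largely uninformative about prevention. Counterbalancing cannot supply an absent response.

Our expectations derive from a single laboratory, and the pre-stressor decline has not been confirmed for repeat visits separately. Step 2 will check it here.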